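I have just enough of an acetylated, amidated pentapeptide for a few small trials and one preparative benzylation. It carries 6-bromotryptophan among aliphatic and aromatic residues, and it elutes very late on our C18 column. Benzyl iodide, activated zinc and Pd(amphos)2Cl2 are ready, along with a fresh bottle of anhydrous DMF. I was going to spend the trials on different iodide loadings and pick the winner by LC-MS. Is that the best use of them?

Spend them on solvent instead. A peptide this nonpolar may barely dissolve in DMF, where you would risk a stalled reaction and substantial bromine loss whatever the iodide loading. Check a little at your intended concentration. If it resists, run two vials under argon at 40 °C for 24–48 hours, one with three parts DMF to two of DMSO and one with three to one. Keep DMF in the majority, as DMSO alone generally couples less well. Support for these exact proportions is slim, so scale up whichever gives more benzylated peptide.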